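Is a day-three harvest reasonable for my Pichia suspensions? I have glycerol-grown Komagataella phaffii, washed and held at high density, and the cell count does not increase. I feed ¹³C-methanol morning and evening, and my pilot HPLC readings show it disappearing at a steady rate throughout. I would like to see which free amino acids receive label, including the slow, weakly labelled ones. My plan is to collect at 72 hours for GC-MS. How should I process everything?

**Best answer:** Yes, keep your 72-hour harvest.

Long incubations become a problem when resting yeast have only formate for energy. Its oxidation gives a single NADH, so the cells probably starve, and carbon from unlabelled biomass dilutes their free metabolites. That is a reason to stop a formate experiment after about a day.

You are feeding methanol, which gives up to twice as much NADH. Non-growing cells can go on gaining label from it over three days, and your consumption is holding steady. The extra time should help your slow pools.

1. Set up replicate labelled flasks and matching flasks with ordinary methanol, all on the same feeding schedule.
2. Keep measuring residual substrate at each feed. Subtract it from the concentration just after the preceding feed, then divide by the hours elapsed and the cell density. This confirms that the run behaves like your pilot.
3. Harvest at 72 hours. Add earlier samples if you also want the order in which metabolites become labelled.
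4. Quench in 60% methanol at around −27 °C, filter without delay, and extract with hot 75% ethanol.
5. Correct the peak areas for natural isotopes in everything except the metabolite's own carbon atoms. Express each isotopologue as a fraction of the total for its fragment.
6. Discard fragments whose unlabelled controls differ from the theoretical distribution by more than 5%.
7. Subtract the labelled sample's M+0 fraction from the control's. Count the difference as real only when it is larger than both the measured control error and the variation among replicates.

When interpreting the results, compare fragments with and without the carboxyl carbon. Methanol oxidation releases ¹³CO₂, so label found only at that position may reflect refixation. Label elsewhere in the molecule is better support for direct assimilation.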